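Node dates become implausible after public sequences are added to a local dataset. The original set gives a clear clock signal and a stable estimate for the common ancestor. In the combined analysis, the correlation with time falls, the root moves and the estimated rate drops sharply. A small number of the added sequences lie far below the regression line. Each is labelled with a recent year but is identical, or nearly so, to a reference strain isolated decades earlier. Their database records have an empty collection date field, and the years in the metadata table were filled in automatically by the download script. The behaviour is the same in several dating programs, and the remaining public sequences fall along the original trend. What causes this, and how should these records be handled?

The autofilled years are almost certainly wrong. The script probably substituted the submission or release year, so resequenced or redeposited copies of an old reference strain appear recent. Old sequences with young dates flatten the slope, lower the rate and distort the root in any dating program.

- Check the strain names, source papers and culture collection records. Restore the original isolation year where it is documented, and keep one representative per strain.
- Exclude records with no verifiable date, or retain them as undated tips. Do not assign the reference's date on similarity alone.
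- Exclude heavily passaged, vaccine-derived or suspected contaminant sequences from calibration, since their divergence does not track calendar time.
- Change the script to leave missing collection dates empty, and audit every autofilled record, including those that sit on the trend.

Then rebuild the tree, re-estimate the root and repeat the regression and dating. The rate should return close to the original estimate, although the common ancestor may legitimately be older if the valid public sequences add deeper lineages. For a like-for-like check, compare the ancestor of your local samples in both analyses.

List the affected accessions in your methods, giving unverified collection dates as the reason for exclusion.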